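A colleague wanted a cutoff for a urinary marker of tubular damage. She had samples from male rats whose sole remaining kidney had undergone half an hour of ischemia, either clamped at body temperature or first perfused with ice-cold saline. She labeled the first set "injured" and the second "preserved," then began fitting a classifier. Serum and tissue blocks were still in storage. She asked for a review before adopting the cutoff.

Samples like these come from two insults. Brief warm clamping does mild, passing damage, while replacing the blood with cold saline can do more, lasting through day 5. Her labels may therefore be backward. She should relabel each animal using creatinine and blinded necrosis scores, then refit. Those measurements also check the effect locally, which matters because findings vary between laboratories. For a gentler flushed group, she should use preservation solution, which performs best at 4 °C. Saline harms about equally at 4 and 15 °C, so adjusting its temperature offers little.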